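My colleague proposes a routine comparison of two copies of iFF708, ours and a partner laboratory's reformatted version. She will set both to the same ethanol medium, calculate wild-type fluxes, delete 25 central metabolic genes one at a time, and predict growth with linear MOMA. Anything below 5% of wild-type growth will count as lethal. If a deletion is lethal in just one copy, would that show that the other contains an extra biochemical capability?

Most people would begin by searching the surviving copy for an additional pathway. There may be none, because biochemically identical versions of iFF708 can disagree about lethality under linear MOMA. The objective sums absolute flux changes. Writing a reaction with coefficients θ times larger divides its flux by θ, changing the price of using it while preserving its chemistry.

I recommend adding a control within one copy, where the biochemistry is certain to be identical.

1. Choose a few reactions on routes that compete around the disputed deletions. Multiply all coefficients in each by its own factor, using 0.01, 0.1, 10 and 100.
2. Divide each reaction's bounds and existing wild-type flux by that factor.
3. Solve several deletions before and after the change. Hold the objective at its optimum, then minimize and maximize growth and the relevant fluxes. Convert back to the original units and compare ranges, so that tied solutions are not mistaken for a shift.
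4. Repeat with a turnover objective. Separate reversible reactions into two nonnegative fluxes and, using stoichiometric matrix S, set tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for every intracellular metabolite. Minimize Σₘ|tₘ(v) − tₘ(w)| between mutant v and wild type w, keeping steady state, bounds and knockouts. The factor θ cancels in each product.
5. Examine any reaction running both ways at once, since this can create false turnover, and try other equally plausible wild-type solutions.

If only MOMA's results move, those predictions depend on notation. If neither objective's results move, they withstand these particular rescalings. A change in the optimal turnover distance points to a coding or numerical fault.

She should compare the two copies using turnover and matched references, and claim an extra capability only after identifying the reaction or constraint that supplies it.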